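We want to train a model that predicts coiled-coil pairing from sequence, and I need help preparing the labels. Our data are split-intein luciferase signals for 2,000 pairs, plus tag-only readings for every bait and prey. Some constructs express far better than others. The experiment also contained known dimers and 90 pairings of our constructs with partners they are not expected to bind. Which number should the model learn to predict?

Train on each pair's distance above a background line fitted to your 90 presumed non-binders. With S as pair signal and B and P as the tag-only readings, regress log10 S on log10(B × P) in those pairs alone. Take the intercept α and slope β, and label every pair with log10 S − α − β·log10(B × P).

The choice matters because sequence influences expression, so a model can learn any expression bias left in the labels. Raw signal would teach it that abundant proteins bind. S/(B × P) can teach the reverse, because background may grow much more slowly than the denominator. Cross-validation would expose neither error, as the test labels would share the bias.

Before training, leave out batches of non-binders in turn and confirm that their labels show no tilt or curve against log10(B × P). Set aside candidates beyond their range. For binary labels, cut at the non-binders' 95th percentile, treating pairs below it as uncertain because this assay misses many true interactions.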